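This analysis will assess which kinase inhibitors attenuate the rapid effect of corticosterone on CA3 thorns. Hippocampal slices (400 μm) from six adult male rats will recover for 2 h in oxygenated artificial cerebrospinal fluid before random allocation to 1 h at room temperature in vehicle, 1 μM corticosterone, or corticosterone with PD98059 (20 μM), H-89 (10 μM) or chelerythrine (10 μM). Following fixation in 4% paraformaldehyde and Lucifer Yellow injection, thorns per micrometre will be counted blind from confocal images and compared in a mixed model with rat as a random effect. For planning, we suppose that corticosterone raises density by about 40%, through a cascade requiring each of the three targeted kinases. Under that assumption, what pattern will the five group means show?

I'll work from the assumed cascade. PD98059 blocks MEK and hence ERK activation, H-89 inhibits PKA, and chelerythrine targets PKC. If each is required, blocking any one should remove essentially the whole increase, rather than a third of it.

I wonder whether corticosterone could act before the inhibitors penetrate a 400 μm slice, since there is no preincubation. To escape blockade, though, the first few minutes of signalling would have to commit the cells to most of an hour's thorn growth. These inhibitors are cell-permeant and used at customary concentrations, so a small residual rise is more plausible than failed inhibition.

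Could the inhibitors remove existing thorns instead? Mimicking complete blockade would take a loss of nearly 30%, from 1.4 to 1.0, within an hour at room temperature. That seems unlikely, although inhibitor-only slices would test it directly.

I therefore expect one high mean and four similar lower ones. With vehicle set at 1.0, corticosterone alone should be about 1.4, and corticosterone with PD98059, H-89 or chelerythrine should each be near 1.0, perhaps slightly above. Each inhibitor group should fall below corticosterone alone, with no predicted ranking among the three.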